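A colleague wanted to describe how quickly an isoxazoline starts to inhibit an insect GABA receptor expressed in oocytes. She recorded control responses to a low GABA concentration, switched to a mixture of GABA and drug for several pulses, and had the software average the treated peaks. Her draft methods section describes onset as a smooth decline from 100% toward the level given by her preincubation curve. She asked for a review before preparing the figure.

The main revision is to undo the averaging and inspect the first treated pulse alone. The draft assumes that a slow antagonist can only do nothing or inhibit, but an allosteric antagonist can potentiate on first contact. When about 100 nM lotilaner arrives with 1 μM GABA on unexposed Drosophila RDL, expect a first peak near 130% of control and later peaks near 70%. Averaging the first two would suggest that the drug did nothing. A preincubation curve misses the rise and also overstates the early block.

I recommend the following procedure.

1. Obtain the GABA concentration-response curve and work at about EC10 or below, which limits desensitization and leaves room for an increase.
2. Take an oocyte that has never encountered the drug. Establish a stable baseline with five 30-second GABA pulses at one-minute intervals.
3. Deliver drug and GABA simultaneously for two to five pulses on that schedule.
4. For every pulse, measure peak and end-of-pulse current. Report each as 100 × test current / corresponding current in the last control pulse, keeping the pulses separate.
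5. Repeat with an open-channel blocker such as fipronil, which should inhibit during the first pulse, and with an inactive enantiomer, which should remain within about 10% of control. Verify chiral purity, because active contamination matters at high doses.
6. Keep potency as a separate measurement in other cells, using about 75 seconds of preincubation per concentration and GABA near EC50.

The figure should show whatever these individual pulses reveal. Evidence for the overshoot is narrow, covering lotilaner on a fly receptor at one pair of concentrations, so her own combination needs testing. If she finds a rise, movement of the drug between two binding positions may be offered as an explanation, but only as an untested one.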